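Overlapping survival curves tempt us to conclude that a deleted bacterial gene contributes nothing to insect infection. But when the dose kills every animal, a mildly weakened mutant can match its parent, probably because both overwhelm the host. A lower dose can separate them. In general, an outcome already at its limit says little about how much capacity remains.

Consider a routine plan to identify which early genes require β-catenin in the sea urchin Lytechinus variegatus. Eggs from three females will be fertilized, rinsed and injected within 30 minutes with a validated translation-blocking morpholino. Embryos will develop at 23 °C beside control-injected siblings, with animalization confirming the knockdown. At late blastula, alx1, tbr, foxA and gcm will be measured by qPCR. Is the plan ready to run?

The design assumes that a large loss of input must lower every dependent output. Yet β-catenin made before injection persists, much as the mutant retains some ability to kill. If that supply is sufficient for skeletogenic activation, alx1 and tbr will resemble the overlapping curves and be misclassified as independent. The quantity to reduce here is the time allowed for production.

In Paracentrotus lividus, about 20 minutes of translation after fertilization yields roughly control levels of skeletogenic transcripts, although the embryos become animalized. Blocking before fertilization abolishes that expression. The window cannot be assumed for another species or temperature, but it justifies amending the plan. Inject some unfertilized eggs from each female, then fertilize them and compare them with the later-injected siblings at the same stage. Use falling foxA and gcm to verify the later block, and classify any gene lost only after egg injection as dependent on β-catenin, with brief production sufficient.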